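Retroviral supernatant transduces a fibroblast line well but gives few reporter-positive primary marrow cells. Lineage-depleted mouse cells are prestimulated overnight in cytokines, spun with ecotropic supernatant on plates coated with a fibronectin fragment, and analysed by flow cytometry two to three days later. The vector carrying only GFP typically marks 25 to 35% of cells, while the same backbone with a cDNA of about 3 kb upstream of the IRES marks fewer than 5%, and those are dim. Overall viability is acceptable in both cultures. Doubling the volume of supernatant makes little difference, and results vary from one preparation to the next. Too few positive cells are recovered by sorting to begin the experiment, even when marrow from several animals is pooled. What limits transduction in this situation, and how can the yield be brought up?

The likeliest limit is low titre from the larger vector, which permissive fibroblasts can mask. Titrate both vectors by serial dilution on NIH 3T3 cells, aiming for at least a million infectious units per ml.

If titre is low, optimise producer transfection and use fresh 48 hour supernatant. Preload coated plates twice (2,000 g, two hours, 32°C), discarding the liquid to remove inhibitors, and transduce on two consecutive days.

You may also be undercounting, because upstream inserts often weaken IRES-driven GFP. Vector qPCR on sorted negatives will reveal this, and a 2A-linked reporter should help.

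If positives decline between days two and five, suspect cDNA toxicity and use an inducible vector. Otherwise, fall back on concentrated virus or a stable, high-titre producer clone, which also reduces batch variation.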